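Anyone preparing a rapid Nanopore sequencing library would assume that a weak DNA extract simply calls for a larger volume. With Qiagen EZ1 extracts, that can give a poorer library, because the elution buffer reportedly inhibits the reaction. Sodium azide is the suspect.

Blood extracts tested for oxidised glutathione can similarly read low against clean standards after washing with dichloromethane. Some solvent probably stays dissolved and slows the assay enzyme. Both procedures suffer when a sample's liquid forms a large share of a sensitive reaction.

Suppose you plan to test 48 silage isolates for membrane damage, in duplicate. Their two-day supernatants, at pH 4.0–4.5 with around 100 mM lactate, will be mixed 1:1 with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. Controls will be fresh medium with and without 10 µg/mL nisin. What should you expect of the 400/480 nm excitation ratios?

The samples carry a background that the controls lack. Soured broth takes the place of the eluate or solvent, while fresh medium, like a clean standard, escapes its effects. Expect convincing controls beside unreliable sample values.

The other assays suggest missed positives, but this one can produce false positives too. For reasons not established, acidic, lactate-rich supernatant can dim pHluorin2 and wipe out both excitation peaks, even with 200 mM MES. The ratio then says nothing dependable about membranes. Cells permeabilised at pH 6.2 keep both peaks, so the spectrum's shape distinguishes damage from a failed measurement.

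1. Bring supernatants to pH 6.2 with NaOH. For a first screen, 5.5–6.5 will do.
2. Mix with cells and incubate for 30 minutes.
3. Read at 520 nm, exciting at 400, 440 and 480 nm.
4. In every well, require the 440 nm value to lie below the mean of the others. Check the pH of failures and retest them.
5. Calculate ratios for passing wells, and confirm hits with fresh supernatant at precisely pH 6.2.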